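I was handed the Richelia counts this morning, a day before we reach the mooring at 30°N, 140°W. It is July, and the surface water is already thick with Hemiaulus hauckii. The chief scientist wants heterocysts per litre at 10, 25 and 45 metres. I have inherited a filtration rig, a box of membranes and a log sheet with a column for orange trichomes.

That column could stay blank with nearly every diatom occupied, since Richelia here can shine red like the chloroplasts and disappear on membranes. I will trust the filters for host concentrations, but I need a gentle tow for what is inside.

I will count living cells on glass, lightly crush them and search the spread contents under red-passing epifluorescence. A trichome with a terminal heterocyst counts, whether red or orange. Average heterocysts per scored host, empty ones included, times hosts per litre gives my answer, assuming that average holds at all three depths.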